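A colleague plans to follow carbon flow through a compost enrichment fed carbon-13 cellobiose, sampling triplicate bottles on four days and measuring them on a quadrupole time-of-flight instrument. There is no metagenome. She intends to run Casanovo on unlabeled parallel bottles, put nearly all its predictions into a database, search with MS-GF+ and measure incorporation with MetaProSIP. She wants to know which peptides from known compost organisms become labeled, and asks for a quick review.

The unlabeled bottles are a good choice, but I would change the plan to keep nearly every prediction. It relies on false discovery control to clean up afterward, and that control only accepts or rejects the match that won each spectrum.

In a mock community containing carbon-13-labeled E. coli, a permissive Casanovo database lets variants of the same mass outscore reference peptides in MS-GF+ and take their spectra. Such a spectrum may still count as labeled, but the reference sequence loses the credit. Removing the variants before searching gives those spectra back. In that system, a score cutoff of 0.99 yields about a tenth more labeled reference-matching peptides than 0.95, even after some losses.

A compost enrichment on this instrument may behave differently, so she should take 0.99 as her starting point and check it.

1. Predict peptides from the unlabeled bottles. Source material should contain at most 5% carbon-13, since de novo sequencing fails at 25–99%.
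2. Build the main database from predictions scoring above 0.99, and a comparison database from those above 0.95.
3. Search a few labeled replicates against each database separately, at a 1% spectrum-level false discovery rate, and run MetaProSIP with identical settings.
4. For each database, list the labeled peptides that match known proteins and appear in at least two samples.
5. Count peptides found only at 0.99 as gains and those found only at 0.95 as losses.

Step 3 needs two real searches. Trimming the 0.95 results to the sequences that pass 0.99 would show the losses while hiding the spectra that move to a different peptide. If only top matches are saved, deleting a variant cannot bring back the sequence it displaced.

She should process the full time course at 0.99, and relax the cutoff only if the losses outnumber the gains.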